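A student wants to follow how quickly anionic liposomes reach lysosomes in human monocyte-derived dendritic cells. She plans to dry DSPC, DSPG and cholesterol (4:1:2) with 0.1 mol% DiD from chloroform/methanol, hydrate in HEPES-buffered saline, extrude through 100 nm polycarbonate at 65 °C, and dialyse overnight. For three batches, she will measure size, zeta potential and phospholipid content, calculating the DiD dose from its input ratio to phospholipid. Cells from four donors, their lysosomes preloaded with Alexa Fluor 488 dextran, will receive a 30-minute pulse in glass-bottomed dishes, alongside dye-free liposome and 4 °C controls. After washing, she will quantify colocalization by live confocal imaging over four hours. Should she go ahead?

The microscope will see DiD, so the question is whether the dye stays with the liposomes from film to lysosome. Extrusion at 65 °C is above the roughly 55 °C transitions of DSPC and DSPG, which favours good mixing, and 0.1 mol% is low enough that aggregation and self-quenching should be minor. Dialysis would remove dye aggregates poorly, but little unincorporated dye is expected when it is dried together with such an excess of lipid.

Some DiD could remain on the glass, filter or dialysis membrane. The phospholipid assay corrects for loss of whole liposomes but not selective loss of dye, so her calculated dose is nominal. That would matter if she were converting brightness into absolute uptake or comparing uptake between formulations. Here she is asking where the signal lies over time, and modest dye loss should dim the images without shifting arrival.

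Transfer to cell membranes or serum proteins is also possible, but DiD's long chains and the rigid, cholesterol-containing bilayer should make it slow relative to a 30-minute pulse. The 4 °C control shows surface binding, although it cannot exclude transfer at 37 °C, and dye-free liposomes reveal background and dextran bleed-through. Dye may persist after liposomes break down in lysosomes, but by then the event she wants has happened.

Preloaded dextran can mark late endosomes as well as lysosomes, and Alexa Fluor 488 remains bright at their pH. The pulse spreads entry over half an hour, which blurs the earliest arrivals but suits a four-hour time course.

She should go ahead as planned. I am fairly confident that the remaining risks are small for measuring how quickly the liposomal label reaches dextran-positive compartments, since that requires neither an exact dye dose nor liposomes that stay intact after arrival.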